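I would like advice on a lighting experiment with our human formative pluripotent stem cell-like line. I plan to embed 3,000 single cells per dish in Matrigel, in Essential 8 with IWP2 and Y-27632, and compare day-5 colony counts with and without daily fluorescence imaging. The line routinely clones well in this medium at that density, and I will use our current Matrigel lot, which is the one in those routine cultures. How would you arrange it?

Keep your present medium. Sparse single human pluripotent cells in Matrigel with Essential 8 and IWP2 can die despite Y-27632, and the default remedy is to add 1% human serum albumin. Results differ between labs, though, which is why people check day-5 counts in their own line. Yours already clones well with the inhibitor alone, at the same density and in the same Matrigel lot, so you have no survival problem to correct.

Prepare one cell suspension and seed at least three dishes for imaging and three as controls. Use 10 µM Y-27632 and 2 µM IWP2 in all of them for the five days. Assign the dishes at random, and take the controls out of the incubator for as long as the imaged dishes, so that light exposure is the only planned difference.

Count colonies without knowing which group each dish belongs to, and calculate 100 × colonies / 3,000. Repeat with independent cell preparations and compare the groups within each run. Proceed with Y-27632 as your only survival supplement.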